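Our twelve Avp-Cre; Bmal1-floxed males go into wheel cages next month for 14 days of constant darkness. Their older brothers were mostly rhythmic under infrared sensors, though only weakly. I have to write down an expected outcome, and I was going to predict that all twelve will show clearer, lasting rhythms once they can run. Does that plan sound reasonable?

Two weeks on wheels is customary and gives crisp records in normal mice, but it could end just before your mutants' rhythms disappear. Predict split, long-period running at first, followed by arrhythmicity in most after about 10–20 days, despite their brothers' infrared results.

Book 28 days instead. Test each mouse and its controls by chi-square periodogram on days 1–9 and 20–28 separately, and report the proportion rhythmic in each. Other labs' findings are inconsistent, so verify the prediction alongside littermates monitored by infrared without wheels over the same dates.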